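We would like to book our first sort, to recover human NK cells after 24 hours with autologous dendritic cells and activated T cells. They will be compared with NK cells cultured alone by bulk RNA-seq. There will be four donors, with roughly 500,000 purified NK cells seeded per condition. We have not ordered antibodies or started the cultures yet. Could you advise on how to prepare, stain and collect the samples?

I'd label the NK cells with CFSE before mixing and sort live, single CFSE-positive, CD56-positive cells, putting the NK-only controls through identical labelling, staining and sorting. NK cells can pick up CD3 from activated T cells, so a CD3-negative gate may discard those that made contact. Book a pilot first to check recovery, RNA quality and how many become CD3-positive by 24 hours, then allow about three hours for eight samples, keeping each donor's pair together.

Order CFSE, CD56, CD3, a viability dye and CD33 to exclude monocyte-derived or conventional dendritic cells, reserving the FITC channel for CFSE. Avoid excluding on CD11c or HLA-DR, which NK cells can express. Check NK purity first, since stray T cells will label too, then use 5 µM CFSE for 10 minutes at room temperature, quench and wash thoroughly.

Harvest with cold PBS containing 2% FBS and 2 mM EDTA to loosen conjugates, and remove any activation beads. Fc block, stain for 20 minutes on ice, wash, and filter in about 300 µL. Bring unstained and single-stained controls, plus unlabelled T cells to set the CFSE gate. Use a 100 µm nozzle, purity mode and strict doublet gates, since a few contaminating cells can masquerade as induced genes. Labelled events with full T cell CD3 brightness and increased pulse width are probably conjugates.

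Aim for 50,000 cells per sample, collected into chilled, serum-coated tubes containing medium. Check purity on an aliquot, then promptly pellet, lyse in RLT Plus with beta-mercaptoethanol and store at minus 80°C. Extract everything together with a micro kit and use a low-input library preparation.

If the pilot yields under about 10,000 cells, sort all samples directly into TRIzol LS instead, keeping three volumes per volume of sorted liquid.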